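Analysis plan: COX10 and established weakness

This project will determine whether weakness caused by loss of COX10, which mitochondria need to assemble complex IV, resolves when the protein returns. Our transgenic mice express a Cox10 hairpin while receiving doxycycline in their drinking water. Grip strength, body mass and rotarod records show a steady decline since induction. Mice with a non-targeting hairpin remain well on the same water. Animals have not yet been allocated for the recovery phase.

Restore COX10 from a hairpin-resistant transgene while holding doxycycline constant. Switching to plain water would end both the silencing and the drug's inhibition of mitochondrial translation. Since that inhibition may weaken only deficient mice, healthy controls and a significant genotype × withdrawal interaction cannot identify the cause of recovery.

**Allocation.** Pilot AAV doses to approach normal muscle expression without cardiac overload. Randomize weak mice, stratified by grip strength, to COX10 or empty vector. Include withdrawal, medicated non-targeting, uninduced and vector-treated healthy groups as references.

**Outcomes.** Compare twelve-week grip strength between the randomized vector arms, adjusting for baseline. Assay COX10 in muscle, heart and nervous tissue at baseline, during early recovery and at completion, alongside complex IV activity and neuron counts.

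**Interpretation.** A vector benefit supports rescue by COX10. Gains confined to withdrawal, especially ahead of protein recovery, implicate doxycycline. If rescue fails, examine delivery, overexpression and existing cell loss first.

**Uncertainty.** Reports of selective drug harm are inconsistent. Test for it in conditional Cox10 knockouts given medicated or plain water.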